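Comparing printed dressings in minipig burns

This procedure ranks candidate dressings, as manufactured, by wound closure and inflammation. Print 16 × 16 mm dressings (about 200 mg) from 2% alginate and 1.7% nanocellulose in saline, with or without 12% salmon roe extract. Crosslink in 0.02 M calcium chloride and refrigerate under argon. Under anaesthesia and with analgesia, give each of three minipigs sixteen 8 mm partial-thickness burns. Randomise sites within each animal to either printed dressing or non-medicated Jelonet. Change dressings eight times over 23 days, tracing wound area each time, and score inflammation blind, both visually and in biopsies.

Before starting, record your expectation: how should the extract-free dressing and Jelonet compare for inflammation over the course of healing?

Alginate and nanocellulose can carry endotoxin, and neither argon nor refrigeration removes it. To reverse the comparison, enough would have to leach out to add visibly to the burn's own inflammation. Each dressing contains only about 7 mg of polymer, and burns already encounter skin bacteria, so this is unlikely with biomedical grades. Any contribution would also belong to the product as manufactured, affecting the explanation without invalidating the ranking.

Calcium chloride does more than crosslink, since calcium exchanges with wound sodium and can influence clotting and cell signalling. However, 0.2 mL of the bath holds only about 4 µmol, and even with additional bound calcium, the load is modest beside conventional alginate dressings. Marked irritation is unlikely.

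The remaining components offer little concern. Saline hydrates the wound, argon limits oxidation, and cold gel warms quickly. Jelonet's paraffin is bland, although its mesh can disturb new epithelium during changes. Anaesthesia and analgesia are shared within each animal.

The expectation is therefore broadly similar inflammation under the extract-free dressing and Jelonet, peaking in roughly the first week and subsiding as wounds close. Any difference should be small, probably favouring the moist hydrogel, with no sustained excess inflammation from the printed material.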